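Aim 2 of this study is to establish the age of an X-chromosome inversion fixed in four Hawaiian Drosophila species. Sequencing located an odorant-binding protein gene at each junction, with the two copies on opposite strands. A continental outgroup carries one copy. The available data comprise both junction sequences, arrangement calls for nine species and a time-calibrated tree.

Date the inversion to the interval between the four carriers' common ancestor and their separation from the closest noncarrier. Report the copies' divergence time only as an approximate maximum, assuming no subsequent gene conversion. An inversion that separates older tandem genes mimics duplication by staggered breaks, and this happens too often to exclude by parsimony. The continental species may have diverged before any tandem duplication. Accept the copies' age for the inversion only if it fits the interval and the junctions show signs of staggered breaks, such as shared intergenic DNA and truncated genes.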